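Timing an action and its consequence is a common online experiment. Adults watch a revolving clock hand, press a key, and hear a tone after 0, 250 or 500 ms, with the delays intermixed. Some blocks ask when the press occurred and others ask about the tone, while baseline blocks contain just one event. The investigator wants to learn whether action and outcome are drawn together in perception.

The customary analysis subtracts baseline means and calls any inward shift binding. However, occasional reports of the wrong event also move means inward, by about their rate times the delay. At 250 ms, a 4% rate imitates 10 ms of binding per event. Pooled model fitting is no safeguard, because a false-report model can win it even when binding models suit most individuals. Expect that model to fit about one participant in five best, even with separate blocks. Confusion between events is the likely cause, though ordinary lapses could contribute.

The following procedure is serviceable, although not established as better than others.

1. Plot everyone's untrimmed reports separately at the longer delays. Compare counts near the other event with counts equally distant on the opposite side. A cluster following that event suggests false reports, and two-sided outliers require a lapse term. If the main peak has moved, rare errors are not the whole explanation.

2. With the press as zero, define a null model from individual baseline biases and variances: A ~ Normal(bA, vA) and O ~ Normal(delay + bO, vO). Call the densities fA and fO.

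3. Fit an error rate p, using (1 − p)fA + p·fO for presses and (1 − p)fO + p·fA for tones.

4. Fit probability-matching causal inference with free prior c. For 100,000 simulated pairs, calculate D = O − A, V = vA + vO + s² and q = cL/[cL + (1 − c)/T]. Here L is the Normal(0, V) density at D, and we assume s = 10 ms and T = 250 ms. Predict A + D·vA/V and O − D·vO/V with probability q, and A and O otherwise. Other variants suit many people better, so leaving them out may inflate the false-report group.

5. Compare maximum-likelihood fits by AIC within each person. Simulate parameter and model recovery for your delays and trial counts, including 2–4% errors.

People in the false-report group may also bind, and excluding them weakens that model partly by construction. Commit in advance to presenting results both with and without them.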